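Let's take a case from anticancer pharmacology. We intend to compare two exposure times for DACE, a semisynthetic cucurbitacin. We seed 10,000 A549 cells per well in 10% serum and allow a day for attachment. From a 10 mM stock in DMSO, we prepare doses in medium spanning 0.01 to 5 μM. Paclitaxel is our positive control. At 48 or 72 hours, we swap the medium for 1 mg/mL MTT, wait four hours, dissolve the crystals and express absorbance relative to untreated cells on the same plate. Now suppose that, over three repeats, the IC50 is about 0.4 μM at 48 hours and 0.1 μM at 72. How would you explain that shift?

I start from what MTT measures, the total reducing activity in a well, which roughly tracks living cell number. Could DMSO lower it, given that the controls are untreated? The top dose contains only 0.05%, and the two IC50s correspond to 0.004% and 0.001%. Slowing A549 growth generally takes roughly 0.5% or more, so inactive DACE would give an essentially flat curve. Direct interference with MTT also seems unlikely, since the drug is dilute and its medium is removed first.

Next I ask whether the shift requires more killing. With a doubling time of roughly a day, controls double twice in 48 hours and up to three times in 72. Halving the final signal then requires cutting growth rate by half at 48 hours, but only by about a third at 72. That alone could lower the IC50 roughly twofold, or more with a shallow dose response. Sustained actin disruption and arrest progressing to apoptosis, typical of cucurbitacins, could readily supply the rest.

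I would read the fourfold shift as a real, cumulative effect of DACE: with longer exposure, treated cells fall further behind the controls and probably more die, so less drug halves the signal. MTT alone does not apportion that between arrest and death.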